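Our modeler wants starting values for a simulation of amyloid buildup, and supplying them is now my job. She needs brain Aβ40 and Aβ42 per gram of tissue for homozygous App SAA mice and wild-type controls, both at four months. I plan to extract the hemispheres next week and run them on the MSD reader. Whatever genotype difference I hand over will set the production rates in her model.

Avoiding 4G8 because Arctic hits its epitope would be a mistake, since that V-PLEX kit surpasses the 6E10 kit's sensitivity in these knock-in brains. But her model will treat every reading as real abundance. Homozygotes read lower for Aβ40, and whether that's weaker binding or the Austrian mutation reducing production is unresolved. So I'll use 4G8, add equal quantities of synthetic Arctic or mouse Aβ40 and Aβ42 to pooled extract, and compare recovery, trying matched standards first if it differs. Then I'll send her concentrations together with Aβ42/Aβ40 ratios.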